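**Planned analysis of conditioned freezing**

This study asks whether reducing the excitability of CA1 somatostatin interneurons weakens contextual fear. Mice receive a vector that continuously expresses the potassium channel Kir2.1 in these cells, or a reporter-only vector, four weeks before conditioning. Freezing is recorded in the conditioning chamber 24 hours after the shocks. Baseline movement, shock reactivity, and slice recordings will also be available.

The standard recall comparison is appropriate. Temporary silencing during shocks can leave a memory that emerges only when silencing is repeated, although reports conflict and anyone using that design should check. Here, Kir2.1 suppresses the cells during both learning and testing, so recall is already measured in the training state.

We will verify suppression, examine movement and shock reactivity, and estimate the group difference in percent freezing with a 95% confidence interval. A reduction will be reported as impaired contextual fear, without assigning it specifically to formation, consolidation, or retrieval.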